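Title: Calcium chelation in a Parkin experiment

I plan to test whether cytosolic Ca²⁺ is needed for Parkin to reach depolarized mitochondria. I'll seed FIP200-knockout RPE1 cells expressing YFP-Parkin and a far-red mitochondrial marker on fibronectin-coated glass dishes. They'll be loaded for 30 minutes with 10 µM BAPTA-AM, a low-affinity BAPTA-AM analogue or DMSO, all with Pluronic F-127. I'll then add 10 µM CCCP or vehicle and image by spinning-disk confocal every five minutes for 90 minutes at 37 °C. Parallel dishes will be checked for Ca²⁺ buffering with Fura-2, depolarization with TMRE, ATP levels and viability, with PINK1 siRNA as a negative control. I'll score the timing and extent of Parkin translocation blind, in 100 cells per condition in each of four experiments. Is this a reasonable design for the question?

What I would actually be scoring is YFP gathering on mitochondria, which requires depolarization, newly made PINK1 and ATP-dependent phosphorylation and ubiquitination. If calcium played no part, could BAPTA-AM still delay that signal? It could, because AM ester hydrolysis releases formaldehyde and acid, and the trapped chelator may disturb metabolism. With CCCP present, cells depend on glycolysis, so falling ATP could starve PINK1 synthesis and mimic a calcium requirement. However, the low-affinity analogue shares much of that chemistry, and ATP and viability are being measured, so this explanation should reveal itself. BAPTA also binds zinc and iron, but these analogues generally retain appreciable heavy-metal binding, making the comparison useful there too.

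Next I wonder what could hide a real requirement. The chelator might load poorly or leak out, leaving recruitment normal for a trivial reason. The Fura-2 dishes test buffering directly, and ultraviolet excitation largely separates that dye from YFP. Fura-2 buffers some calcium itself, but it is absent from the scored dishes. Uneven depolarization could also distort timing, which the TMRE dishes address. Abundant YFP-Parkin might conceal a partial effect at the endpoint, but five-minute imaging should catch a meaningful delay.

Could the puncta be something else? Stressed cells can form aggregates, and rounding can concentrate fluorescence. Overlap with the mitochondrial marker, the vehicle dishes and PINK1 knockdown together distinguish these from true recruitment. The FIP200 knockout does not trouble me either, since it blocks autophagosome formation downstream of Parkin arrival and helps keep labelled mitochondria from disappearing.

I would go ahead as planned, and I am fairly confident that the main risks are already covered. A delay with BAPTA but not its analogue, with comparable ATP and depolarization, would support a calcium contribution. Equal delays would point toward a side effect of loading, while normal recruitment despite confirmed buffering would argue against a need for bulk cytosolic calcium rises in these cells.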